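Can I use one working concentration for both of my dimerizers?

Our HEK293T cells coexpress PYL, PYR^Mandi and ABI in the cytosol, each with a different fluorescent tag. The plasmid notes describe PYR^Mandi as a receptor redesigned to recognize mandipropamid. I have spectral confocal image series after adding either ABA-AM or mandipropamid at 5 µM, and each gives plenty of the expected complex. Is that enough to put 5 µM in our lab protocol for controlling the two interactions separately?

A receptor engineered for a new ligand can keep some response to its old one. PYR^Mandi comes from an abscisic acid receptor, and 5 µM ABA-AM makes it bind ABI weakly even when PYL is there to compete. Mandipropamid produces no detectable PYL–ABI binding. Seeing the expected complexes therefore does not establish separate control, and you will probably need much less ABA-AM.

Here is how to find out how much.

1. Select cells with all three intensities within a factor of three.
2. Use raster spectral image correlation spectroscopy to evaluate all four ligand and receptor combinations at 5 µM. For each, obtain the receptor and ABI autocorrelation amplitudes, Gi and Gj, and their cross-correlation amplitude, Gij. Take R = max(Gij/Gi, Gij/Gj).
3. Before dismissing a faint cross-correlation, fit a diffusion model to it. Real binding gives plausible parameters, whereas noise that will not converge meaningfully gets a zero.
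4. Measure unlinked fluorophores and tandem fusions on each imaging day, and report (R − Runlinked)/(Rtandem − Runlinked).
5. Repeat with decreasing ABA-AM. Around 200 nM, expect off-target binding to drop under 10% while PYL still captures ABI in ten minutes or less.
6. Choose each ligand's dose on its own merits, balancing leak against useful binding. Matching concentrations does not match efficiencies, and mandipropamid tends to be the more effective.
7. Tether the receptors to separate structures and compare ABI colocalization at both before and after dosing. To test switching, give 200 nM ABA-AM, then 20 µM of the antagonist PANMe, then 200 nM mandipropamid.

The likely explanation is leftover ABA affinity in the mutated pocket, but that is untested. The dose guidance also has a narrow basis in COS-7 cells, so run the dilution series in your own line before writing the protocol.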